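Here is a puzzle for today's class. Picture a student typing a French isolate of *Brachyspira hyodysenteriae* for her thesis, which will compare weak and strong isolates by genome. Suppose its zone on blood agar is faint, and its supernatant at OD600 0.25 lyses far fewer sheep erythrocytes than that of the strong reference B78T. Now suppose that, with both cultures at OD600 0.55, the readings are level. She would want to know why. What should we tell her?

First, tell her that this really happens in *B. hyodysenteriae*, and it need not mean she made a mistake. It is why we take apparently weak isolates, especially those outside the European weak subclade, up to OD600 0.55 ± 0.05 beside equally dense B78T and a known weak strain. Had she stopped earlier, two agreeing tests would have hidden it.

The cause, though, is still an open question. Perhaps strains differ in how their haemolytic output follows density or growth phase. Or perhaps her isolate is a steady, middling producer and the assay has run out of range. Once B78T has burst nearly all the red cells, its reading can climb no further, and a lesser sample can draw alongside.

So have her make twofold dilutions of both denser supernatants and look where lysis is incomplete. If the gap reopens, the undiluted match did not show equal activity, and she keeps the isolate in her weak group. If it stays closed, she counts the isolate as strong, marks it weak/strong and reports the results from both densities.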